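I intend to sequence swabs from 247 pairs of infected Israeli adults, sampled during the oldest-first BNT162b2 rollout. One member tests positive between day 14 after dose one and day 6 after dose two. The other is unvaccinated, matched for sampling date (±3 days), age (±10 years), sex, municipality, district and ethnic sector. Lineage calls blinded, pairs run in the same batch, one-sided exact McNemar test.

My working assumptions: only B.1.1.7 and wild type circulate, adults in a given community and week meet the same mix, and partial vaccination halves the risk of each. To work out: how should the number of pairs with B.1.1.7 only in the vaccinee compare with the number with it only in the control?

Halving the risk of both lineages makes infection less common but leaves the odds of B.1.1.7 among those infected unchanged. If its share of local infections that week is p, each member of a pair has probability p of carrying it. Each kind of discordant pair then has probability p(1 − p), even if p varies between places and weeks.

The oldest-first rollout could leave vaccinees consistently older than their controls within the ten-year window. To tilt the counts, though, age would have to predict which lineage a person catches. Here adults in the same community and week meet the same mix, and pairs are matched on both, so the remaining age gap has no effect.

For scale, p = 0.5 gives roughly 62 pairs in each direction, and p = 0.9 gives roughly 22. The two counts should be about equal, differing only by chance, and the one-sided McNemar test at 0.05 should be significant no more than 5% of the time.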